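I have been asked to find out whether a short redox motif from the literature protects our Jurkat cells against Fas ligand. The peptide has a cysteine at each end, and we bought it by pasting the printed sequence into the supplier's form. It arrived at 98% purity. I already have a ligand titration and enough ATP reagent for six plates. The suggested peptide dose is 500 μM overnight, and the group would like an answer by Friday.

A quick plate could lead me to call the motif useless when I had tested a different compound. Papers often print a bare sequence for a capped peptide, while suppliers leave the ends free by default. With terminal cysteines, the capped form can protect while the free form severely damages cells. If ours is uncapped, I should expect viability well below untreated wells at 500 μM, with little or no rescue. Its purity would not prevent that.

So I will first compare our certificate with the published methods. H- and -OH mean free ends, whereas Ac- and -NH2 mean caps. If the ends are free, I will reorder it N-acetylated and C-amidated, even if that means missing Friday. I also need a capped cysteine-to-serine analog.

The evidence for this toxicity is thin and its threshold is unknown, so I will titrate both forms alone from 10 to 600 μM, using our assay's medium, density and duration. Percent viability is 100 × (treated − blank)/(untreated − blank). Only doses leaving about 90% or more go forward. If cells die, adding catalase will test whether peroxide from thiol oxidation is responsible.

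Before the challenge, I will reduce the capped peptide with dithiothreitol for 30 minutes at 37°C. That takes at least one molecule per disulfide, and I will settle the amount with Ellman's reagent, allowing for the reductant's own signal. Every control gets the same carryover.

Peptide and Fas ligand will go in together. The serine analog will tell me whether protection needs thiols, although its harmlessness cannot show that the cysteine version is safe. Finally, I will read a dead-cell stain alongside ATP, because intact membranes without preserved ATP may mean that I have only postponed death.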